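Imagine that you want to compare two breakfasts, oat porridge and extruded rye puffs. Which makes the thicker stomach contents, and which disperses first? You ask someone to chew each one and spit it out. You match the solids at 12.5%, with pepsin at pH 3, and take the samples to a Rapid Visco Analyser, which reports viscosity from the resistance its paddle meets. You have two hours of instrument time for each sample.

Now picture the inside of that cup. Chewing can bind food into a lump, and when the paddle pushes it, it slides along the smooth wall. You get a curve, but it says little about a mixed digest. Would a smaller paddle help? It would probably do harm, because what the lump needs is something that stays still.

So we leave the standard paddle alone and give the wall three vertical plastic ribs, called baffles, equally spaced. Each is one millimetre square and fifty long, leaving a gap of about one millimetre. Check that the paddle spins freely, then stir at 120 rpm and 37 °C, recording every second.

You now have two things to read. The baseline usually drops over the first five minutes or so and may climb as components hydrate. Use its final value to compare breakfasts, remembering that we have changed the calibrated geometry. Above it sit spikes, probably from fragments briefly pinched at the ribs. Keep them, because when they end suggests which food disintegrates sooner. And look in the cup during your pilot, since an unbroken lump can also give a quiet trace.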